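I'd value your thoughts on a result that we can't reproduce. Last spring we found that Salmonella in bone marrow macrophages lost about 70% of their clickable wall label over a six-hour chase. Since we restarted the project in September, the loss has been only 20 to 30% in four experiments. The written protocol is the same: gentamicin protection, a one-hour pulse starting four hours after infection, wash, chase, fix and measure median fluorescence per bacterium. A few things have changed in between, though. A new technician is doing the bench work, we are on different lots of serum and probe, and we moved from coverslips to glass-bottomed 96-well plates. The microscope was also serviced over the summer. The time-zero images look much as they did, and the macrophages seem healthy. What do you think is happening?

My best bet is that the Salmonella are now dividing less during the chase. Label per bacterium halves with each division even without wall degradation, so a 70% loss could represent about 1.7 doublings, and 20 to 30% half a doubling or less. I would consider these causes in order:

1. Intracellular growth has slowed. Incomplete medium changes in small wells can leave high-dose gentamicin behind, while new serum can make macrophages more restrictive without looking unhealthy. Check the step down to maintenance gentamicin, typically from 100 to 10 µg/ml, along with inoculum growth phase, cell density and MOI. Compare serum lots from the start of differentiation if any old stock remains.

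2. Probe is carrying over into the chase. Residual liquid matters more in 96-well plates, especially if someone washes gently to protect the cells. Use four warm 200 µl washes and change the medium again after 15 minutes.

3. The measurement is compressing the difference. Saturated time-zero images, unsubtracted background or merged bacteria would each understate the loss. Check raw pixel values and run spring and autumn images through the same analysis.

The probe lot is least likely, given the similar starting signal.

The quickest test is to count bacteria per infected macrophage at zero and six hours in your existing images. A roughly threefold rise in spring and little rise now would largely settle it.

Next, have the technician run coverslips and plates side by side with the same macrophages and inoculum, ideally with the previous operator watching for unwritten differences. Include extra-wash wells and CFU counts at both times. To test carryover, transfer chase medium to infected, unlabelled cells and see whether their bacteria acquire label. If both formats show poor growth, pursue the serum and streak a fresh bacterial stock.

Also measure total bacterial label per infected macrophage in the spring images. If that stayed constant, the original result was mainly dilution, which matters before you describe it as turnover. A flat total would not prove the wall is stable, though, because dipeptide probe retained inside bacteria can replace lost label. This may not apply to Salmonella, but if you need a turnover rate, chase with a reversible inhibitor that you have confirmed blocks labelling, then remove it and see whether signal returns without new probe.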